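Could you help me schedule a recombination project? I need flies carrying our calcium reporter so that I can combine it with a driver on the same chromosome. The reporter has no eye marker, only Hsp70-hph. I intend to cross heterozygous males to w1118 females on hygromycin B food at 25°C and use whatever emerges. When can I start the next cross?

Set that date after a pilot, because uninduced Hsp70-hph may leave your carriers dying too. Basal expression can suffice for G418, puromycin or blasticidin yet fail for hygromycin. Heat shock the vials at 37°C for 30 minutes, starting 24 hours after setup and repeating on days 3, 5 and 7. The need varies with insertion site, and the hygromycin evidence covers only one, so test your cross and w1118 across doses, including vehicle, with and without heat. Choose the lowest dose that kills every non-carrier while sparing carriers, then schedule from that yield.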